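When a signal disappears, has the thing it marks gone too? Senescent cells can lose their standard enzyme stain for a week after brief bafilomycin exposure, probably through lasting lysosomal disruption. They remain enlarged and keep their arrest markers, yet are scored as absent.

In fly feeding tests, papaverine gradually makes a blue food dye less visible, by an unknown route. Flies that swallowed it may be scored as having eaten nothing. The shared pattern is a marker that is itself vulnerable to the treatment.

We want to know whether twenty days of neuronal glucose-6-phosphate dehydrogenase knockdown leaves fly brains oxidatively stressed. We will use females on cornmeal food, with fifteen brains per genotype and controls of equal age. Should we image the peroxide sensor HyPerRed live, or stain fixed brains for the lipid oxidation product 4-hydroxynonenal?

One option needs its marker to keep working throughout the treatment, so marker loss could masquerade as a biological decrease.

- The knockdown matches bafilomycin or papaverine.
- HyPerRed matches the enzyme or blue dye.
- "Less peroxide" matches "no senescence" or "no meal".

Extended impairment of redox metabolism can abolish sensor fluorescence even in stressed tissue. Controls fade less, so equal ages are no protection. Evidence is limited, and the onset unknown.

Choose the stain, dividing it by N-cadherin in a defined region and reporting it as damage rather than peroxide concentration. If you add imaging, begin near day five, and require every genotype at every age to exceed sensorless background and respond to a challenge. The larval recipe of 600 µM peroxide, then 10 mM pyruvate, is a starting point.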